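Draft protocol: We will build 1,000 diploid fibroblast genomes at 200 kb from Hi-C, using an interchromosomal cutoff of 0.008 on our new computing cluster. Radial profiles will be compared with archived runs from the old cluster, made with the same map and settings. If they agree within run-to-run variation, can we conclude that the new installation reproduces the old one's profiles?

Comments: A fixed threshold drops weak true signals as a class, which misleads when the conclusion depends on them. Rare interchromosomal contacts jointly position chromosomes, so accurate radial profiles require going down to about 0.002.

Your profiles may well be distorted at 0.008. But you ask only whether two installations agree, and both omit exactly the same contacts. Agreement would support your conclusion, so proceed as drafted.

1. Load the archived map and settings, keeping 0.008.
2. Run independent replicates on the new cluster.
3. Report the profiles as reproduced if differences between clusters are no larger than those between runs.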